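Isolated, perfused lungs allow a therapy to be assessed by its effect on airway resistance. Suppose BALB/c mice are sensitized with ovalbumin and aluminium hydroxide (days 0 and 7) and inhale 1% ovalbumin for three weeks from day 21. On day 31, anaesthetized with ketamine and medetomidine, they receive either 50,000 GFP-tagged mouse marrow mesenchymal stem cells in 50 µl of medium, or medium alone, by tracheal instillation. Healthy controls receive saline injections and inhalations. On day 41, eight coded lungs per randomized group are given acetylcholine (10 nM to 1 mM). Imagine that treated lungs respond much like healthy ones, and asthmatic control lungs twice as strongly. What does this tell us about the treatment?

The cells were delivered into the very airways whose resistance is being measured, so we might ask whether instillation itself altered the response. However, 50,000 cells occupy very roughly 0.1 µl, the fluid is absorbed within hours, and the lungs are tested ten days later. Asthmatic controls received the same anaesthesia and volume of medium. Any lingering obstruction or irritation from the cells would also tend to increase resistance, the opposite of what was seen. To mimic a benefit, this small dose would have to halve constriction by some lasting action unrelated to the disease, and nothing here suggests that.

The comparison can therefore be read directly. Ovalbumin roughly doubled the response to acetylcholine, and a single dose of stem cells brought it back to about the healthy level, despite continuing allergen exposure. Randomization and coding make allocation or observer bias unlikely, and isolation places the difference within the lung itself. In this mouse model, the treatment largely removed allergen-induced airway hyperresponsiveness as measured ten days after dosing.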